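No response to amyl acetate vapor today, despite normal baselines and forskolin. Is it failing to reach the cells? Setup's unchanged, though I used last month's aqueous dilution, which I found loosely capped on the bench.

Most likely there's little amyl acetate left in that dilution. It escapes readily from water in a loosely capped container and can also hydrolyze. Normal baselines and forskolin say the cells and reporter are fine.

1. Make a fresh dilution from neat stock in a tightly capped glass vial and repeat the exposure. If the response returns, you're done.
2. On the same plate, after the vapor read, dose spare wells directly at a concentration that normally works. If only those respond, check the chamber seal and any tubing.
3. If neither works, suspect receptor expression, which forskolin doesn't test, and retransfect.

Use wells that haven't had forskolin, and make the dilution on the day from now on, with little headspace in the vial.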